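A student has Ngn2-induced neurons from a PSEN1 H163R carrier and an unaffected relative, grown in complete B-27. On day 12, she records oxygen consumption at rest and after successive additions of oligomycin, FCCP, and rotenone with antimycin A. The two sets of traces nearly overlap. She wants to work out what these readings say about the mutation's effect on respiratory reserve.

Every reading combines mitochondrial respiration with other oxygen use, N, which remains after the final inhibitors. With last baseline B and FCCP rate F, spare capacity is therefore R = (F − N) / (B − N).

Now suppose that R falls as unbuffered oxidative stress takes its toll. The mutation adds stress, while antioxidants in the medium remove it. If the supply covers both genotypes' needs, their ratios match despite the mutant's vulnerability. Overlapping traces thus cannot distinguish healthy cells from protected ones.

It follows that she should lower the supply for both lines. Her primary cultures should receive 2% B-27 minus antioxidants from day 5, refreshed every three days.

The difference also takes time to develop. She should calculate R on days 12 and 20, expecting separation as late as day 20 with Ngn2 alone, or by day 12 if miR-9/9* and miR-124 accelerate maturation.

This mechanism is likely rather than established, and results across labs are inconsistent. She can test it with parallel complete B-27 wells, where the gap should shrink or vanish.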